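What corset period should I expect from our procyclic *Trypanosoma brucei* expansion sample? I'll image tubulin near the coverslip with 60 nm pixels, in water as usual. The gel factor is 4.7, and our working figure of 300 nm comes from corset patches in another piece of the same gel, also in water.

Undersampling needn't worry you, since you have five pixels per repeat. I did stop at the inherited figure, because a prediction drifts toward its source whenever source and target differ in the relevant property. Multiplying native corset spacing by the gel factor gives 235 nm, for example, whereas the microtubules lie about 300 nm apart. They appear sixfold expanded while axonemes follow the gel, probably because of composition. That is why a new structure needs a broad search.

Your figure, however, comes from the same structure in the same preparation, so there is no difference to carry over. Expect about 300 nm, with patches typically spanning 270–330. Project the planes containing the corset and run your usual analysis, with a window of roughly 240–380 nm.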